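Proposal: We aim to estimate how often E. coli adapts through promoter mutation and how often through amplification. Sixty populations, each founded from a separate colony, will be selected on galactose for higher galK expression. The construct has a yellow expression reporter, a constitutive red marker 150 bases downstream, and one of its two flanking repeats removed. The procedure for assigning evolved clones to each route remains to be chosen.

Review: Many readers would worry about one early mutant seeding every population, but your separate founders deal with that. My concern is that the handiest indicator of copy number lies outside the thing being selected. An indicator that needs two events to coincide undercounts the first whenever they come apart. In screens against the parasite Theileria, watching host cells for slowed growth misses drugs that reduce the parasite while the host carries on, possibly sustained by the remainder.

Red fluorescence could mislead you as host growth does. A duplication ending within those 150 bases gains the full benefit of galK and stays ancestrally red. Scoring by colour would inflate the promoter class at the expense of amplification, and even a few such clones could make up most of that class.

Removing a repeat leaves repeat-independent duplications available, so unchanged red cannot certify a single copy. Please pick bright and ancestral-looking colonies from each candidate population, and measure galK by qPCR against a distant single-copy locus. With efficiencies near 100%, copy number relative to the ancestor is 2^(−ΔΔCt). Sequence the promoters too, and divide the background-corrected fold increase in expression by copy number. Extra copies with a ratio near one indicate amplification alone, while a clearly higher ratio suggests an additional mutation.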